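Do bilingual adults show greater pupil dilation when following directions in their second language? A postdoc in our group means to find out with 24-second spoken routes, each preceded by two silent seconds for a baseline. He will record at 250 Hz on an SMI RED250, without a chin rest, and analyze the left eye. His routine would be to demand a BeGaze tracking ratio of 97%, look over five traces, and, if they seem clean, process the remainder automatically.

Neither of his two safeguards would establish that the remaining trials contain enough data.

The 97% cutoff fails because of what the ratio counts. When the RED250 is used head-free, BeGaze gives long pupil gaps a blink label, and time spent in blinks does not lower the ratio. Many trials pass with seconds missing, and a score near the maximum can hide the loss of around a third of one eye's signal. The five traces fail because clean trials say nothing definite about those he has not opened.

The most valuable change is to make his script inspect them all. It should read the raw timestamps, left-eye diameters and event labels before any smoothing or gap filling. A sample is valid when its diameter exceeds zero and it has no blink label. Each route's coverage is its valid count over 6,000, and each baseline's is its valid count over 500. The script should list the longest blink beside each figure.

Real blinks take a few hundred milliseconds. If they account for the whole difference between coverage and ratio, he can carry on with ratio screening and standard blink removal.

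If the list reveals blinks lasting seconds, or coverage well below the ratio, I would screen at 80% and then discard routes containing any blink longer than 5,000 ms. He should still read the coverage column, because repeated short losses escape that limit. Each baseline should have 200 or more valid samples and no blink longer than 500 ms. There is no evidence here that these exact numbers are optimal, but they are workable. In the surviving data, he should remove zeros, blinks and 100 ms at both edges of every blink.

He should report usable seconds and rule-by-rule exclusions for both languages. Since the added rules can cost over a third of otherwise accepted trials, my advice is to record extra routes and replace the five-trace inspection with the full count.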